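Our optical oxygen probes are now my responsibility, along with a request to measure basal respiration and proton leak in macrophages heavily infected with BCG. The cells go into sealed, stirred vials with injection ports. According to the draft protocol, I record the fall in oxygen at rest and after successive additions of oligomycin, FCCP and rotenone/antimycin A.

Each slope arises from mitochondria plus everything else that consumes oxygen. That second share can grow in infected macrophages after FCCP and the inhibitors, so subtracting the final rate could leave both answers too low, even negative. For each condition, I will run matched vials with solvent replacing FCCP and average their lowest post-inhibitor rates per cell. I will subtract this from the resting rate for basal respiration and from the oligomycin minimum for leak. The effect is not established in vials, so I will first compare final rates with and without FCCP.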